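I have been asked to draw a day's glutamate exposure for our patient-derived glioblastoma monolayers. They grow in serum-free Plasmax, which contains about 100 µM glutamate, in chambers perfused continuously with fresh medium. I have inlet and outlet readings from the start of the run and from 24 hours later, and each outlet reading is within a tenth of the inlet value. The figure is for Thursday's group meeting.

Can I simply join the readings? In a dish fed daily, I couldn't. Such cells can clear 100 µM in about 3 hours and spend the other 21 near zero, so a next-day sample reflects supply, and measuring uptake requires early sampling. Labs disagree on how general that is, so it needs checking in each setup.

My chambers, though, receive glutamate constantly, and the outlet readings provide that check: medium leaves with nearly everything it brought. I will plot the measurements as usual and draw roughly steady exposure near 100 µM.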